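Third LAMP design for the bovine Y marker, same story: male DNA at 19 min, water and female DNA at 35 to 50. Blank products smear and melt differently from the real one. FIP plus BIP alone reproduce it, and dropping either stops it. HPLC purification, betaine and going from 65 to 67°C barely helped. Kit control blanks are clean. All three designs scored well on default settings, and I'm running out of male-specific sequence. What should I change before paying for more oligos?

Keep the target and try shortening F1c and B1c. Your dropout test points squarely at FIP pairing with BIP, and default settings probably gave all three designs 20 to 22 nt stems. Shorter primers may interact less, and the stems can still close at 65°C, probably because they fold within one strand.

- First, examine the full FIP and BIP sequences in a dimer tool at your reaction's salt and magnesium concentrations. Look for either 3′ end pairing anywhere on its partner, including across the internal junctions. Default scores can miss this.
- With existing stocks, test 0.8, 1.2 and 1.6 µM inner primers against 4, 6 and 8 mM total magnesium, if adjustable. Set up cold, ideally with warm-start enzyme, and judge by the gap between male and female.
- If you reorder, buy four desalted pairs, trimming both stems from their 5′ ends to about 17, 15, 14 and 12 nt (stem Tm roughly 57, 52, 47 and 40°C). Keep everything else constant. The best length varies, so run each at 65°C for 90 minutes with male DNA, female DNA and eight blanks. Take the fastest of the cleanest and recheck sensitivity.
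- Trimming won't rescue every set. If pairing remains, shift the offending F2 or B2 end by two to four bases. If it spans a junction, alter the linker or shift F1c or B1c.

Add loop primers if you haven't, as they should preferentially accelerate the real product. If background persists, a strand displacement probe against the loop can report only the real amplicon.

You may already have a usable assay, though. If your lowest realistic male input reliably appears by 25 minutes and dozens of negatives never appear before 35, validate a 30-minute cutoff with melt confirmation.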